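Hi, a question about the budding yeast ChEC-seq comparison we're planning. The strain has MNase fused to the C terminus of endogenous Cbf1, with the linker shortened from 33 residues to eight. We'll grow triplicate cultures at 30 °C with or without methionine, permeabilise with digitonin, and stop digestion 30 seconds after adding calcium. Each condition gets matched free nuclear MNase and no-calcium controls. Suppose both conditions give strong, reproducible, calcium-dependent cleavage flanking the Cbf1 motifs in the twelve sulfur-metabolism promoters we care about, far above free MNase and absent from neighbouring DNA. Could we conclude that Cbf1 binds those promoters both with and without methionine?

The claim I need to assess is qualitative: Cbf1 occupies these twelve promoters in both conditions. My first concern is that promoters are nucleosome-depleted and MNase prefers accessible, AT-rich DNA, so cleavage alone need not mean binding. But the free nuclear enzyme is matched to each condition, which also covers any chromatin opening when methionine is withdrawn. Cuts far above that control, flanking the cognate motif and absent from neighbouring DNA, are very hard to explain by accessibility. Calcium dependence likewise disposes of breakage during handling or nuclease activity during growth.

Next I consider the shortened linker. Eight residues could restrict the enzyme's reach or disturb Cbf1, which would make missing sites difficult to interpret. Here every promoter of interest gives a strong signal, and I cannot see how a shorter tether would create specificity for Cbf1 motifs. Expression from the endogenous locus also removes the usual worry about overexpression filling sites that are normally empty.

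Could the protein have arrived after harvest? Washing and permeabilisation take cells out of their medium, and long digestions let released enzyme cut elsewhere. Thirty seconds leaves little opportunity for the latter. For the former, I would need Cbf1 to be absent in methionine and then load reproducibly at all twelve promoters during a brief preparation. That fits poorly with its biology, since Cbf1 binds its motif directly and the methionine response is controlled chiefly through the activator Met4, which it helps recruit.

That leaves saturation. Strong cleavage at one time point could conceal a difference in occupancy, but this would matter only for a claim that binding is equal, and no such claim is being made.

I see little risk in the proposed reading. With those results, I would conclude that Cbf1 binds all twelve promoters both with and without methionine, and I would run the comparison as planned.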